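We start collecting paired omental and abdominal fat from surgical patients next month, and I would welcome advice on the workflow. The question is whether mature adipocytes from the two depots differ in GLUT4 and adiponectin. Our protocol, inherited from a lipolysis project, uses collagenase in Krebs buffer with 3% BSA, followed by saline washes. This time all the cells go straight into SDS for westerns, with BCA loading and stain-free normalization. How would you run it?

Make one change before you collect anything: take the BSA out of the digestion, and keep it out afterward. Fat cells hold so little protein that albumin left after repeated washing still matters. A mere 5 µL of your buffer contains 150 µg. Residual albumin inflates measured protein, so both targets read low, and unequal carryover could pass for a depot difference. Your GLUT4 antibody may also stick to it just above the real band.

Shake minced tissue in albumin-free buffer with 0.05% collagenase I at 37°C for 45–60 minutes. Strain through 250 µm nylon and wash three times in DPBS with 5 mM glucose and 50 µg/mL gentamicin. Mix two volumes of cells with one of 1% SDS plus protease inhibitors, spin at 14,000 × g for 10 minutes, and load about 10 µg from the aqueous layer.

There is little evidence yet on cell recovery, so process one specimen both ways, comparing recovery and an anti-BSA blot. Validate the change separately before applying it to lipolysis work.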